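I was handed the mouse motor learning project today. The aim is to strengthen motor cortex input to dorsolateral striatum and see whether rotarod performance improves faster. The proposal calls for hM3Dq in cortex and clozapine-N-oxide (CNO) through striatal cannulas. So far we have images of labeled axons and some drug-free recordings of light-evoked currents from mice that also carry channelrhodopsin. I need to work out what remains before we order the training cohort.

My whole interpretation would rest on CNO increasing transmission from these axons. I know hM3Dq excites cell bodies, but our drug will land on terminals, where it can have the opposite effect. If this were the rat ventromedial prefrontal projection to basolateral amygdala, I would pencil in a loss of about a third of the evoked current. Even that rests on little evidence, and labs do not all agree. I cannot borrow the sign for mouse striatum, so I have to measure it. Staining for c-Fos would be easier, but it would not measure release.

I need one set of mice with both constructs and another with only channelrhodopsin, each given about six weeks to express. I will trim the slices to remove the source cell bodies. With picrotoxin in the bath and striatal neurons clamped at −70 mV, I will aim for submaximal responses of about 100 pA, leaving room to move either way.

Sweeps will come every 30 seconds, each with two flashes separated by 50 ms. Once I have five flat minutes, I will wash in 10 μM CNO and average the last five minutes. My main number is 100 × (CNO − baseline)/baseline, and my test will be two-sided.

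I also want the second amplitude divided by the first. If that goes up as the first response shrinks, I will suspect lower release. Neither should shift in the controls. I will compare the groups' ratios before drug too, in case simply carrying the receptor matters.

I will order the activation cohort only if currents get bigger. It would include receptor and control mice, each with CNO or vehicle, plus a separate locomotion measure. If currents fall or stay flat, I will propose stimulating the terminals optically or activating retrogradely targeted cell bodies. Either could recruit collaterals, and I would have to validate it too.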